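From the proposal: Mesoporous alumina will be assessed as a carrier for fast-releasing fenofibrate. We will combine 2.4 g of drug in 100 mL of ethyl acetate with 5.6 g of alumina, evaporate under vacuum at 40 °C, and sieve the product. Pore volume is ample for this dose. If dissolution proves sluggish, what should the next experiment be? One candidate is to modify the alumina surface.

Reviewer's comment: This design judges a host by what remains after one cool evaporation. Whenever uptake must compete with crystallization, a poor product may reflect the process, probably because an unheated solution becomes saturated while much of its solute is still unadsorbed.

That is the likely reason why fenofibrate on silica performs worse when dried at 40 °C. Alumina has a different surface and may behave differently, but I suspect the same risk. The applicants could end up modifying or discarding a perfectly adequate carrier.

Their next experiment should raise the evaporation temperature, leaving surface, solvent and loading alone. They should boil the suspension at 77 °C with the evaporator vented, and apply vacuum, below 10 mbar for 30 minutes, only when no liquid remains visible. A hotter bath under vacuum would not test the idea, since the solvent would still boil cool. Both powders should then undergo calorimetry, diffraction and two hours of non-sink dissolution. If cool evaporation is at fault, the boiled batch should show fewer crystals and faster release.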